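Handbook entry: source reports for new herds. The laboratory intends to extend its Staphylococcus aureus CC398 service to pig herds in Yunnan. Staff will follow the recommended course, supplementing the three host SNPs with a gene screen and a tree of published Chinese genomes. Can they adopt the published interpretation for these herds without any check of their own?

A local check is required. The mostly animal clade that types as "human" is known from Chinese genomes available by 2019, and may not carry over to other herds or later years.

1. Run the SNPs on local genomes of known animal origin and count the human calls. The markers identify only the classic livestock branch, so this shows how much they miss here.
2. Screen those genomes for scn, chp, sak and tet(L). An incomplete immune evasion cluster with tet(L) suggests the regional clade or a similar one. A complete cluster fits spillover from people better.
3. Build a recombination-masked tree with these genomes, classic livestock references and regional animal and human genomes. Include methicillin-susceptible isolates, because they dominate the regional clade.
4. Map hosts and genes onto the tree, and give placement the most weight. Other farm lineages carry tet(L), and other hospital lineages can lack immune evasion genes.
5. Report each human call as "outside the classic livestock clade" until it is placed, then state its clade's host association.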